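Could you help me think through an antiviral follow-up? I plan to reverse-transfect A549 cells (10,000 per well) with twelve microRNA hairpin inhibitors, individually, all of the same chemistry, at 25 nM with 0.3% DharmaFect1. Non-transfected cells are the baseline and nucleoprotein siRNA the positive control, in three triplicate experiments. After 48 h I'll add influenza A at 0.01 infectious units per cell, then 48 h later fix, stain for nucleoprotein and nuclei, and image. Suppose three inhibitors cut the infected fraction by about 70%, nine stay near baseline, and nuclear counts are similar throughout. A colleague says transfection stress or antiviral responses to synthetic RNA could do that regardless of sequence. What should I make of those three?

The telling detail is that nine inhibitors stayed near baseline. They received the same lipid and the same 25 nM of RNA with the same chemistry, on the same schedule, as the three that worked. In effect, they are nine transfected controls.

Your colleague's mechanism is reasonable in principle. A549 cells can mount an interferon response to introduced RNA, and a modest slowing of replication can compound over 48 h of spread from such a low inoculum. Non-transfected cells alone could not separate that from a specific effect. But anything acting regardless of sequence should suppress infection across the whole panel. For it to explain your result, it would have to cut infection by 70% with the same three inhibitors in repeated experiments while sparing the other nine. Shared transfection stress would not do that. The similar nuclear counts also argue against cell loss as the cause, and the nucleoprotein siRNA gives you a benchmark for the size of the effect.

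I would treat those three as real, sequence-dependent antiviral hits, and their target microRNAs as candidate host factors that support influenza A replication or spread. Report the reduction against non-transfected cells and show the nine inactive inhibitors alongside, since they answer the objection directly. The three are worth taking forward to establish the microRNA link, for instance with an independent inhibitor of each and measurement of target derepression.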